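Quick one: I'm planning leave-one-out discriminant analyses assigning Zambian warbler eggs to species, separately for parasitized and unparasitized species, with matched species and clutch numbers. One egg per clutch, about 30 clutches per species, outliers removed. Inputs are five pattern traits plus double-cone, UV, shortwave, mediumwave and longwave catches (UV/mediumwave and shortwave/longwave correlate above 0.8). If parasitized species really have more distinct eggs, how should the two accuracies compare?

Linear discriminant analysis assigns each egg to the nearest species mean, using a distance scaled by the pooled within-species covariance. That scaling accounts for correlation, so two colour channels carrying much the same information are not counted twice. Correlation can make their individual coefficients unstable, because weight can move from one to the other, but their combined score and the resulting assignment change very little.

For your correlations to damage accuracy, the covariance matrix would need to be nearly singular or estimated from too few eggs. Correlations somewhat above 0.8 do not in themselves imply that, and about 30 clutches per species, pooled across several species, is a reasonable sample for ten predictors. Any modest overfitting is reflected in the leave-one-out score, and both analyses share the same variables and sample sizes. Using one egg per clutch also prevents an egg from being classified with help from its siblings. I would keep all ten inputs.

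So the parasitized species should give the higher accuracy. If their eggs are further apart between species relative to the variation within each, fewer held-out eggs will land nearest the wrong mean. The unparasitized group should show more confusion between species, though it may still be well above chance. With matched species numbers and balanced samples, chance is the same in both analyses, at one divided by the number of species, so you can compare the percentages directly.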